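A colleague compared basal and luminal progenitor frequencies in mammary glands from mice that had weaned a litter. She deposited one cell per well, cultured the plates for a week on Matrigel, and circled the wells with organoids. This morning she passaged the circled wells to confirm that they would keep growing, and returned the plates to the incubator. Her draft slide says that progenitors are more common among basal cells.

Replate the uncircled wells today, each in its entirety and each into its own colony assay. Testing only visible organoids cannot reveal the progenitors that were overlooked. Luminal clones tend to be small, and something like half of the productive ones may go unseen, so the slide could be describing a size difference.

Assay circled and uncircled wells alike, in adherent culture with irradiated fibroblasts, serum and EGF. Include 5% oxygen and 10 µM Y-27632 so that basal colonies are properly detected, and score after 6–7 days.

Taking every well is best. If that is unmanageable, choose wells at random and calculate frequency for each population as v × a + (1 − v) × b. Here v is the fraction circled, while a and b are the proportions of tested circled and uncircled wells that give colonies. Her draft assumes that b is zero.

The revised slide should show frequency in one panel and output per clone, corrected for the fraction plated, in another. Until then, its heading should read "Visible organoid formation."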